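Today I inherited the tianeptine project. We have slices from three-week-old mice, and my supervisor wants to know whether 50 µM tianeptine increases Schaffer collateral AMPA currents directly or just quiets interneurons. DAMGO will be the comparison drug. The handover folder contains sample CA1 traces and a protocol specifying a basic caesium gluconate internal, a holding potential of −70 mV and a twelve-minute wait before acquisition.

Those twelve unrecorded minutes worry me. As native polyamines escape into the pipette, calcium-permeable AMPA receptors become less blocked, and the EPSC can grow two- to threefold. Tianeptine seems to release the same brake, as δ agonists do. I could see nothing and wrongly credit interneurons with its whole action.

The essential change is to put 100 µM spermine in my internal, despite the negative holding potential. I will block GABA-A and NMDA receptors and stimulate an unpotentiated pathway every ten seconds, at a fifth of the maximal response. Acquisition will begin at break-in. If the mean at 10–15 minutes divided by the mean of the first 30 seconds is close to one, I will add drug and measure 10–20 minutes later.

Not every lab finds this enhancement, so I will interleave spermine-free cells to test the explanation here. DAMGO needs extra care, because its spermine dependence is untested and some µ agonists only disinhibit, even in intact cells. Both drugs will also get field recordings with inhibition intact and blocked.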